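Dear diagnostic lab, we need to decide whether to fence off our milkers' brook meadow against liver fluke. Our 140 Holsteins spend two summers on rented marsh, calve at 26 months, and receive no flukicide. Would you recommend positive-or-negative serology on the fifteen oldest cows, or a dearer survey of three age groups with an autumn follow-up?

Dear colleague, your cows have changed ground during their lives, and a positive result carries no date. Whenever a signal fades slowly, earlier exposure can pass for recent exposure. Here, infection from the marsh could cost you a perfectly good meadow. Many untreated cows can apparently stay positive for years after infection as heifers, so even fifteen positives wouldn't locate the source.

Choose the survey. Before turnout, send blood from second-season heifers, first-lactation cows and the oldest cows, plus the cows' faeces for coproantigen and egg counts. We will report antibodies numerically. Modest values that decline with age, with few eggs, favour persistence. High values in old cows, with strong coproantigen and several shedders, favour reinfection. Bleed the meadow's seronegative cows again at housing, and let seroconversion, with dry-period grazing and other exposures excluded, make the case for the fence.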